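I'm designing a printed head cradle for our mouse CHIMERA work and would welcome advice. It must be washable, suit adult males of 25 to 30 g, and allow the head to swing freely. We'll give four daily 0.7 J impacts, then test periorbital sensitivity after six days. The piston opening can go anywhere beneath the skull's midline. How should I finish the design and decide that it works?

That opening turns a drawing choice into a biological variable, because it sets where the energy enters. Blows of equal strength at different points can disturb the whole animal similarly while affecting a given sensory pathway quite differently.

You might naturally put it near the skin you'll test, then accept the cradle once mice are slow to right themselves. That could build a weak or absent facial response into every later experiment.

Although they land closer to the periorbital skin, impacts about 5 mm forward of bregma leave thresholds near sham. Impacts over bregma lower them clearly. Both delay righting by about a minute, so righting cannot approve your design. The evidence comes from few animals, and the reason is unsettled.

Centre the opening under bregma, and add guides for aligning external landmarks without restricting the swing. Ink the piston to check contact in your smallest and largest mice. Then pilot against shams, and accept the cradle if day-six thresholds fall, supported by grimace scores around day five and trigeminal Egr1 around day seven.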